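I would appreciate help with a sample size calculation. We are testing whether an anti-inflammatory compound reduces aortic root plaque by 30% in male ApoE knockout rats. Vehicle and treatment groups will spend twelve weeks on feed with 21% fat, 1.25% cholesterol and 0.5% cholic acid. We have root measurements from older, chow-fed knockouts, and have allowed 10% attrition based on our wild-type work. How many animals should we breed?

Settle the diet before calculating, because your attrition could be 100%. This Paigen formulation can kill knockouts suddenly within the first two weeks, evidently through pulmonary edema. Wild-type rats cope with it for months, so their losses do not predict yours, and breeding extras will not help. The evidence is narrow and other groups report mixed outcomes, which is why you should check your line as follows.

1. Review your existing sections. If chow lesions are large enough to reveal a 30% reduction, use chow and collect at that age.

2. If they are too small, select a milder candidate, such as a cholate-free Western diet or a Paigen diet reduced to 15% fat. Neither is guaranteed safe, even when introduced slowly.

3. Before breeding the full cohort, feed it to a few knockouts for no less than four weeks. Assess activity and breathing at least twice daily throughout, since body weight and liver enzymes are unreliable warnings. Sample lipids on day zero, around day five and weekly. Discontinue the diet for a sustained steep rise, and euthanize animals in respiratory distress.

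4. Examine the lungs, right ventricle, aorta and kidneys promptly after any death. Apply Oil Red O to frozen tissue, because paraffin processing extracts lipid. Drop the diet if there is edema or embolism.

5. Define each rat's outcome as the mean of 100 × stained plaque area / root area across ten valve-level sections spaced about 180 µm apart. Include chow controls for each genotype used, to confirm that the diet increases disease.

6. Now calculate. For 80% power at a two-sided 5% level, you need roughly 16 × (SD / difference)² rats per group, where the difference is 0.30 times the vehicle mean. Use a mean and SD appropriate to the chosen diet and endpoint age, then divide by the expected surviving fraction. Leave a margin, because surviving four weeks does not guarantee surviving twelve.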